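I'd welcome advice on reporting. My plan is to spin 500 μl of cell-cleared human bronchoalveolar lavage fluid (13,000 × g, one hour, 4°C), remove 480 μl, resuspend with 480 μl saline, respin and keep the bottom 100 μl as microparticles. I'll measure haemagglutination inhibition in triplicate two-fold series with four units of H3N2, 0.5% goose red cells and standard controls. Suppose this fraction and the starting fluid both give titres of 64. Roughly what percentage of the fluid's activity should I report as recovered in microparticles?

The detail that matters is the change in volume. You start with 500 μl and finish with 100 μl, so anything fully recovered would be concentrated five-fold. A titre measures activity per unit volume, so recovery has to be calculated from titre multiplied by volume. Here that is (64 × 100)/(64 × 500), or 20%. Had all the activity pelleted and been recovered, you would expect a titre near 320, probably read as 256.

Since you never take the pellet to dryness, it is worth working out whether soluble inhibitors, such as surfactant protein D or antibody, could account for the fraction's activity. The first spin leaves 20 μl of the original liquid, which you dilute 25-fold with saline. The second spin does not concentrate material that stays in solution, so it remains at 4% of its starting concentration in the bottom 100 μl. Even if all the original activity were soluble, carry-over would give a titre of only 64/25, or about 2.6, against your observed 64. That is at most 0.8 percentage points of the 20%, far below what a two-fold series can resolve. Your wash is adequate, and the activity can be credited to the sedimented fraction.

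The precision is set by the dilution steps. A one-well shift in either titre would move the estimate to 10% or 40%, so give the triplicate titres and both volumes, and keep the percentage round.

I would report that approximately 20% of the haemagglutination-inhibiting activity of the cell-cleared lavage fluid was recovered in the washed microparticle fraction, after correction for its five-fold concentration.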